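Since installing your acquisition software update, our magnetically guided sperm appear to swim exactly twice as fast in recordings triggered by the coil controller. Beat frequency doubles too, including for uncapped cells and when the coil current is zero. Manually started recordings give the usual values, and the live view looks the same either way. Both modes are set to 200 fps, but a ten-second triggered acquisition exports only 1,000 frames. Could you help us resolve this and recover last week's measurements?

Your triggered recordings almost certainly contain 100 frames per second but are analysed as 200, doubling both measurements. Either the camera is triggered at 100 Hz, or alternate frames are lost during capture or export.

Check the raw frame count. If it is 2,000, re-export with frame skipping off. If it is 1,000, check the controller's pulse rate and that exposure plus readout fits within 5 ms. Filming an LED blinking at 10 Hz will confirm the timing: ten frames per cycle means 100 fps. Use manual starts meanwhile.

For last week's data, keep the originals, confirm even 10 ms spacing and reanalyse at 100 fps, which halves speeds and frequencies. Downsample manual recordings to match before comparing curvilinear velocity, and repeat any measurements of beats approaching 50 Hz.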